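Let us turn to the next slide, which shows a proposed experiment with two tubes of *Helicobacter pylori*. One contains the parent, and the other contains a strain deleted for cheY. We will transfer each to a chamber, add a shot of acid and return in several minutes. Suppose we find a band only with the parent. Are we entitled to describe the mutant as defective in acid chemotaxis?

A band reports where cells are after minutes, so its absence can conceal an escape made in seconds. That matters for receptor mutants, such as those lacking TlpB, whose remaining receptors still steer them away from acid.

But look at which gene we have removed. CheY carries the signal from all the chemoreceptors to the flagellar motor. Without it, no receptor can steer the cell, early or late, in any gradient. Our ordinary reading holds, so we run the band assay and record this mutant as defective in acid chemotaxis.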